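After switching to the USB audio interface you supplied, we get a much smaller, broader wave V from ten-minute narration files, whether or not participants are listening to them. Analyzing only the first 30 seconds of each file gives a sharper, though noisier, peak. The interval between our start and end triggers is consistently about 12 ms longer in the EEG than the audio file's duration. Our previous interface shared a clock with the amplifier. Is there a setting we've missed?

This is clock drift, and probably not a missed setting. The interface and amplifier now run on separate clocks, and 12 ms in 600 seconds is 20 parts per million, an ordinary mismatch. It smears wave V across a whole file, but amounts to only 0.6 ms over the first 30 seconds.

Your recordings should be recoverable. For each file, stretch the regressor by the ratio of the measured trigger interval to the nominal duration, about 1.00002, then align it to the start trigger and deconvolve again. Interpolating onto the corrected EEG sample times is easiest, as some resampling routines round away such a small ratio.

To confirm, analyze the first and last two minutes separately. Before correction, the late response should be delayed by roughly 10 ms and may fall outside your usual window. Afterward, the latencies should match. If they don't, record an audio loopback on an auxiliary channel and look for jumps from dropped buffers, which call for a larger buffer and piecewise alignment.

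For future sessions, lock the clocks if both devices support external synchronization. Otherwise, keep correcting each file, ideally with triggers sent through a spare audio channel every few seconds. Remeasure the fixed audio delay too, since a new interface can shift absolute latencies.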